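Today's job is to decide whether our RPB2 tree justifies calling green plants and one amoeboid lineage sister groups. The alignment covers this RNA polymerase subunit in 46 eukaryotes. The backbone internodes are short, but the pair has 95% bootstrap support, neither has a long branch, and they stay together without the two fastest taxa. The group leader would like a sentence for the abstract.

Dropping two extremes leaves moderately fast lineages free to attract each other, stranding slow ones together through ancestral similarity. I need divergence ranks that owe nothing to our topology. I'll tally unique changes in otherwise conserved columns, then see where parsimony attaches each of 100 random sequences. Branches drawing 5% or more come out, and I'll remeasure, for roughly four rounds, finishing with each lineage's slowest member. If our pair stays lowest on both measures, slowness alone predicts it. My sentence would then say that the relationship, though possible, cannot be distinguished from artifact.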